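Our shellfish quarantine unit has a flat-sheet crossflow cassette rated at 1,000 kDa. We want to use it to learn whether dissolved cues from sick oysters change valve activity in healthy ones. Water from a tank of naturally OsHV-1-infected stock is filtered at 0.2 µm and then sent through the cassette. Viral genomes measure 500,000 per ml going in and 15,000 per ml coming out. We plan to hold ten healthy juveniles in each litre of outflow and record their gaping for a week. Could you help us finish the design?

Readings like yours arise when a membrane holds back most of a virus while some viral material slips through. That material may be free DNA, but cassettes have a range of pore sizes, and it can include intact virions that look too large on paper. qPCR counts both. Relying on the rating could therefore leave you recording the onset of disease and calling it a response to cues.

Choose the cassette by what its outflow does to susceptible animals.

1. Reserve some feed, then run the smallest practical volume through 1,000, 500 and 300 kDa cassettes in turn. Concentrate tenfold each time, sampling the permeate before passing it on.
2. Make the fractions up to their original volumes with virus-free seawater, allowing for the samples removed.
3. Measure genomes by qPCR and calculate log10(inflow concentration/outflow concentration). Yours is about 1.5. Then multiply concentration by exposure volume. Each litre holds 15 million genomes, or 1.5 million available per juvenile, despite 97% removal.
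4. Examine each fraction by epifluorescence on a 0.02 µm filter stained with SYBR Gold. Particle numbers comparable to genome numbers weigh against free DNA, although the phages in tank water can easily swamp this count.
5. Within quarantine, expose replicate groups of susceptible juveniles to each fraction, the feed or clean seawater, using your planned bath conditions. Follow survival beyond the recording week and test dead animals and survivors for OsHV-1. This step matters most, and positive outflow counts as infectious until it is complete.
6. Adopt the most open cassette whose outflow causes no deaths or detectable infection. If none qualifies, refilter or lower the cutoff. Confirm the choice on tank water that has bypassed the upstream cassettes.

A 500 kDa rating is a reasonable first candidate, but its support is slim and comes from hollow fibres and injection. Dose reductions may matter more in a bath, which your own assay will reveal. Survival alone does not establish that the water is virus-free.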